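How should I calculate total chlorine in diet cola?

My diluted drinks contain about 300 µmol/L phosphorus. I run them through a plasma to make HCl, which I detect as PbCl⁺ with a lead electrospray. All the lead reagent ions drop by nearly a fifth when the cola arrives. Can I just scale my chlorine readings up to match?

That would overcorrect, because phosphorus cuts lead's reagent ions about three times as much as its chlorine response. The resulting PbH₂PO₄⁺ probably still ionizes HCl. This tolerance needs a chloride-selective metal, which aqueous formation constants help identify.

Instead, measure one chlorine standard with and without 300 µmol/L phosphorus. Divide your blank-subtracted readings by the fraction of response retained, which is likely to be around 0.95. That expectation comes from simple solutions, so spike a cola sample and check that you recover the added chlorine.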